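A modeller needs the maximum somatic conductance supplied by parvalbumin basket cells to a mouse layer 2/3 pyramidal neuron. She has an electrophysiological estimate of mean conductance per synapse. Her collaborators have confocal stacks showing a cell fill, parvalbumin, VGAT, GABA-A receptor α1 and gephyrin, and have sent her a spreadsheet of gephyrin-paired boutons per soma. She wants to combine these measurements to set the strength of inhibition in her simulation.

With N synapses of mean conductance q, the maximum is G = Nq. A synapse enters the spreadsheet only if its gephyrin is detectable. If that fraction is f, she obtains fNq. Since f can be around two-thirds to four-fifths, she would understate inhibition. Missed synapses tend to be smaller, but cannot be assumed silent, and f varies too much for a standard correction.

She therefore needs N measured independently. With gephyrin hidden, her collaborators should find all parvalbumin-positive, VGAT-positive boutons touching each soma, varying the size cutoff. They should exclude bystanders by requiring α1 between bouton and soma, with distances calibrated against shifted channels. They can then score gephyrin through every plane and report appositions, confirmed synapses and the gephyrin-positive fraction per cell and animal. She should multiply the confirmed count by q, provided q represents small synapses too.

Evidence for the shortfall is sparse and mixed. Until some negative contacts have been checked by array tomography or serial electron microscopy, she should simulate a range of N.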